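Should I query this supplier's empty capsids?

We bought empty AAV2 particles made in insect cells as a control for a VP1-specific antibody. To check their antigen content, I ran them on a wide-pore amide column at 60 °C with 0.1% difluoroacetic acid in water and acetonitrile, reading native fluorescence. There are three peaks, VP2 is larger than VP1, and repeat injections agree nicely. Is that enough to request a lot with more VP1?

**Best answer:** Rerun them at 25 °C before contacting anyone. Heating this kind of column weakens retention and crowds VP1 into VP2, which can cut the apparent VP1:VP2 ratio roughly in half and swap their ranking. Every injection repeats that mistake, so agreement cannot clear it.

Use a shallow gradient, wait for the later peaks, and look for a deeper valley between the pair. Cooling is not proven for every material, but if VP1 grows as VP2 shrinks while their sum holds, overlap was responsible. If they remain unresolved, quote only their sum.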